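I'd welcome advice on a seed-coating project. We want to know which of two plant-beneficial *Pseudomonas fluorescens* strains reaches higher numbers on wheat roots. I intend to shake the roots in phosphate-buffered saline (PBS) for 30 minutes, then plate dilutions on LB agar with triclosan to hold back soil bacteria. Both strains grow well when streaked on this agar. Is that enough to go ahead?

Trusting a streak skips the handling that your samples get. In *P. aeruginosa* cultures, PBS handling lowers counts on LB-triclosan by a strain-dependent amount, despite resistance. For your species, this is only a risk. Process each pure strain in both PBS and LB broth, in three independent runs, and plate full dilution series on triclosan agar and triclosan-free Vogel–Bonner minimal (VBM) agar. Include plain LB plates to verify recovery on VBM. If counts agree and fall tenfold per dilution, keep your protocol. If triclosan counts drop, use VBM once uninoculated roots confirm that it suppresses the background.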